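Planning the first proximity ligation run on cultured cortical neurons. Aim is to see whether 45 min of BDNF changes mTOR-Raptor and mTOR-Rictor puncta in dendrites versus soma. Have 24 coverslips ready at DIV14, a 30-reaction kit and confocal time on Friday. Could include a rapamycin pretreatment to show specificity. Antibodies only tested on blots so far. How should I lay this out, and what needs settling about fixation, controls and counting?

I'd make Friday a pilot with 12 coverslips, since the antibodies are the main risk. First use four others for ordinary immunofluorescence, trying 1:100 and 1:400 for each pair, and keep eight for follow-up. Each pair needs two host species matching your probes.

For each pair, run two vehicle coverslips and two with BDNF (50 ng/ml, 45 min). Use the remaining four for each of the three primaries alone and mTOR plus matched IgG. Skip rapamycin as a specificity control, because it can affect both complexes and may not abolish proximity. Raptor or Rictor knockdown is the convincing test later.

Fix all the coverslips at DIV14, treating the reserves first, in warm 4% PFA with 4% sucrose for 15 min. Permeabilise in 0.1% Triton for 10 min and counterstain with chicken anti-MAP2 and DAPI. Invert 12 mm coverslips onto 40 µl drops on Parafilm in a humid box, as drying creates false puncta.

Take z-stacks of 10 to 15 neurons per coverslip at fixed settings, choosing cells by MAP2. Count blind, reporting puncta per area for the soma and for dendrites 20 to 100 µm out. If somatic dots merge, dilute the primaries. You'll need three independent cultures before claiming a BDNF effect.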